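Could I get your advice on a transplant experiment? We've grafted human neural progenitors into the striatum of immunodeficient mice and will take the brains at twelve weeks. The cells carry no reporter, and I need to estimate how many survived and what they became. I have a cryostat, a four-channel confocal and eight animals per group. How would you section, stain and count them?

I'd identify the cells with a human nuclear antibody and count them by optical fractionator. Perfuse with 4% paraformaldehyde, postfix overnight and sink in 30% sucrose. Cut 40 µm coronal sections through the whole striatum and beyond, collecting six free-floating series into antifreeze at −20°C.

Stain one series with HNA or Ku80 for total survival. For fate, combine DAPI and the human marker with two others per series: NeuN and doublecortin, SOX9 and OLIG2, then Ki67 and SOX2. Add DARPP-32 if you expect striatal neurons. STEM121 shows fibres nicely. Include ungrafted tissue as a negative control, and pilot the antibodies first, as mouse primaries can give background.

Count blind, using a random start, an oil objective and a disector about 10 to 15 µm deep with guard zones. Aim for 200 or more nuclei per animal, multiply by the inverse section, area and thickness fractions, and divide by the injected dose. Measure mounted thickness, since sections shrink. For sparse grafts, count every human nucleus in the series instead. Without stereology software, systematically sampled confocal stacks work in Fiji.

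Score at least 200 human cells per panel in z-stacks, covering core and edge, and treat each mouse as one replicate. Expect many cells still to be immature at twelve weeks, so low NeuN alone doesn't mean failure.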